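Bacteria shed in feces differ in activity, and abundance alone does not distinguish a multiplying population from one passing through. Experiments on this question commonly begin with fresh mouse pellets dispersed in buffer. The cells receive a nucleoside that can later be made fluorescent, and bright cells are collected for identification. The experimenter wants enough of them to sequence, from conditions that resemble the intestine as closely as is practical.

Resemblance to the intestine is useful only if the medium also permits labeling. The obvious choice, the sample's own diluted supernatant, leaves virtually every cell unmarked by the nucleoside EdU after three hours. Poor support for replication is the probable explanation, though it has not been established. Neither further dilution nor prolonged sorting is a sensible remedy.

The working compromise is half supernatant and half reduced, hemin-supplemented brain heart infusion. This retains substantial fecal liquid while giving a signal comparable to undiluted broth. Expose washed cells to 20 µM EdU in this medium for three hours at 37°C without oxygen, then fix them and attach the dye by click chemistry. Subtract the positive fraction of a clicked no-EdU control from that of the sample.

The proportion derives from healthy mice in a single laboratory. With other material, test broth from 0 to 100% in steps of 25, and adopt the least that performs like pure broth.

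The compromise changes the claim. The assay measures potential to replicate in the supplied medium, favors abundant fast growers, and misses some replicating taxa.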